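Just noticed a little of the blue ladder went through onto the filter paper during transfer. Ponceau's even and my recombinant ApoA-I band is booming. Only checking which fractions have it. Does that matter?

No, that doesn't matter for finding which fractions contain ApoA-I. A little prestained ladder often passes through, especially the smaller markers, and your even Ponceau and strong recombinant band show that plenty of protein stayed on the membrane. Carry on and read the blot.

If the recombinant band is very bright, take a longer exposure too, covering that lane if necessary, so you catch weaker fractions at about 28 kDa. Should you ever need to detect trace amounts, use a 0.2 µm membrane and shorten the transfer slightly, but there's no need to repeat this one.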